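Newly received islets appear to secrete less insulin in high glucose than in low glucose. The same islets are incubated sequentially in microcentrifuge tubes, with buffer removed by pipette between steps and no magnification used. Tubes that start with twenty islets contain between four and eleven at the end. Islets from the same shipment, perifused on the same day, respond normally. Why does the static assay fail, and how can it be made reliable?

You are almost certainly pipetting islets away. High glucose comes last, so it is tested on the fewest islets, and losing 45 to 80% can reverse the apparent response. The normal perifusion shows the islets are healthy.

- Move islets between wells in mesh inserts (8 to 12 µm pores), draining them consistently. Alternatively, change buffer under a dissecting microscope using low-retention tips.
- Use Krebs buffer with 0.1 to 0.2% BSA to limit sticking. Preincubate for an hour in 2.8 mM glucose, then collect for an hour each at 2.8 and 16.7 mM.
- Spin samples and freeze only the supernatant, since stray islets inflate readings.

Count after every step to confirm the fix. If losses persist, run low and high glucose in parallel tubes, normalizing each to insulin content.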